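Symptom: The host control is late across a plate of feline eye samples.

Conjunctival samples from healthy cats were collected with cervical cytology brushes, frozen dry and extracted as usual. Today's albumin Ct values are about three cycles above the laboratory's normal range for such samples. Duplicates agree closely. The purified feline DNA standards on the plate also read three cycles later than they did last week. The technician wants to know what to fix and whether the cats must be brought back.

Late host Ct values can originate at collection. On healthy feline conjunctiva, a stiff cervical brush tends to deliver several times less DNA than a small flocked swab, since abrasion is only one contributor to recovery. That explanation deserves attention when animal samples are weak while the standards behave normally.

Here the standards have moved by the same amount, and they never touched a brush. Treat this as an ordinary problem with the qPCR run.

1. Compare the threshold, baseline and dye settings with those of the last good plate, and reanalyse if they differ.
2. Confirm the cycling programme and reaction volume.
3. Inspect the standard curve. Tenfold steps should be about 3.3 cycles apart.
4. Check the preparation, storage and lot numbers of the master mix, primers and probe.
5. If reanalysis has not solved it, rerun the stored extracts with fresh reagents, a fresh aliquot of standard and a no-template control.

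Once the controls and samples return to their usual ranges, report as normal. This shift gives no reason to recall the cats or change the collector.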